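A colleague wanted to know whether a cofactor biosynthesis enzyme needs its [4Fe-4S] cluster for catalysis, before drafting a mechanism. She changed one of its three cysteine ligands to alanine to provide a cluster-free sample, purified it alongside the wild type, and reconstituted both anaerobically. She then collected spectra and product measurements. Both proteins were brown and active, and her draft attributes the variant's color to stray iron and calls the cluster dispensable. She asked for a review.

Such data can arise when reconstitution loads a cluster into a site that has only two cysteines left. Absorbance may approach normal, with around two-thirds of the activity surviving, so her control may well contain a cluster. The mechanism should wait. Enzymes differ, and she can check hers by dividing variant A410/A280 by wild-type A410/A280, first after purification with equal air exposure, then after reconstitution and desalting. She should also assay the remaining singles, the doubles and the triple. If folded variants progressively lose both cluster and activity, that supports a cluster requirement.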